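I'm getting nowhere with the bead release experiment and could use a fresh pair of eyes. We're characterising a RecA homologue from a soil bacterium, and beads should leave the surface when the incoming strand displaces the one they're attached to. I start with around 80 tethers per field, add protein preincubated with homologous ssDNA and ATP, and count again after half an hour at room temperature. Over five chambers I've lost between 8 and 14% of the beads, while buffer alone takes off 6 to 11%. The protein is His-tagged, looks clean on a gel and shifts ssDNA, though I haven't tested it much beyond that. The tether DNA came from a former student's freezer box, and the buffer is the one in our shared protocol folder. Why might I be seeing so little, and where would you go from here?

Your two ranges overlap, so you have no convincing release yet. My best bet is that you aren't forming active filaments under these conditions, since a gel shift only shows binding. I'd next run commercial E. coli RecA beside your protein, both on beads and in a gel assay with a 60 to 80 nucleotide oligo and matching labelled duplex. Use 37 °C for the control and try both 30 and 37 °C for yours.

The results should separate these causes:

1. The conditions are wrong if fresh buffer and warmth rescue release. The shared recipe may lack enough magnesium or ATP regeneration, and exchange is slow at room temperature, so count out to two hours. Try 25 mM Tris-acetate pH 7.5, 10 mM magnesium acetate, 1 mM DTT, 2 mM ATP, 10 mM phosphocreatine and 10 U/ml creatine kinase. Use 1 to 2 µM protein with one monomer per three nucleotides, and add SSB after RecA if the ssDNA is long.

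2. The tether is suspect if both proteins work on the gel but neither releases beads. If both labels are on one strand, even perfect exchange leaves the bead attached. Incomplete homology can do the same. Short blunt duplexes can also be very poor targets for E. coli RecA on beads at pH 7.5, and possibly for your homologue. I'd remake it regardless, with single-stranded tails to ease invasion. Use a 5′ anchored strand of about 400 nucleotides, fully complementary to the incoming ssDNA, and a shorter 5′ bead-labelled partner that leaves 35 to 40 nucleotides bare at each end. Make each by PCR and lambda exonuclease digestion, then anneal and gel-purify.

3. Your protein is the problem if only E. coli RecA works on the gel. Check for ssDNA-stimulated ATPase activity, then vary magnesium and pH and try dATP. If it stays inactive, cleave the tag or make a fresh preparation.

4. The beads may be stuck or multiply tethered if new DNA also fails. Dilute the DNA fivefold, block with casein and count only beads with symmetric motion. A restriction enzyme that cuts the tether should free most of them.

Once you see release, compare it with protein plus nonhomologous ssDNA, because a contaminating nuclease also frees beads and buffer alone won't reveal that. With tails, also run homologous ssDNA without protein.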